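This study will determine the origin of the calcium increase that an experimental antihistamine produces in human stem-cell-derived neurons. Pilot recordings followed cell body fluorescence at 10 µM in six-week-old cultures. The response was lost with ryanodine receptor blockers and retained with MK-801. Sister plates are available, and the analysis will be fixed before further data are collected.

**Rationale.** The pilot pattern can coexist with substantial NMDA receptor influx, because somatic measurements may miss entry in neurites.

**Conditions.** Vehicle and 3, 10, 30 and 100 µM drug will each be tested unblocked, with 0.5 µM MK-801, with 200 µM ryanodine plus 2.5 µM bastadin 12, and with both treatments. MK-801 must block a glutamate response.

**Imaging.** Preset rules will define soma, neurite and all-cell masks, each verified with NMDA. Background-corrected change over baseline, (F − F₀)/F₀, will be reported per mask at one and five minutes.

**Influx.** Ten-minute ⁴⁵Ca uptake will be measured regardless of the imaging outcome. Evidence for a neurite location is indirect, so the masks will test that idea without replacing uptake.

**Calculation.** Within each assay, fractional block will equal 1 − (drug with blocker − blocker alone)/(drug − vehicle). The assays will not be pooled to apportion sources.

**Decision.** MK-801-sensitive evoked uptake will count as direct or indirect NMDA receptor involvement, even with negative somatic results. Uptake that withstands store blockade will be considered probably independent of release.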